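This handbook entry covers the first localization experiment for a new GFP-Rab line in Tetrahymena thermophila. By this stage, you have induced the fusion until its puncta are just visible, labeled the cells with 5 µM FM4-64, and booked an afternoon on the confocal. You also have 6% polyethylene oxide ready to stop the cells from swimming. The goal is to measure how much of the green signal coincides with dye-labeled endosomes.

1. Mount just before imaging, and replace slides often. With time, especially in polyethylene oxide, cells can develop apparent multivesicular phagosomes that accumulate FM4-64.
2. Focus through each cell in the dye channel, looking for large bodies enclosing smaller vesicles. Healthy appearance in transmitted light does not exclude them.
3. Capture and quantify only cells with few or none, because these bodies would be scored as endosomes.
4. Apply a preset cutoff with GFP hidden, so that overlap cannot influence selection.
5. Log rejections and slide age, which reveal when mounts need replacing.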